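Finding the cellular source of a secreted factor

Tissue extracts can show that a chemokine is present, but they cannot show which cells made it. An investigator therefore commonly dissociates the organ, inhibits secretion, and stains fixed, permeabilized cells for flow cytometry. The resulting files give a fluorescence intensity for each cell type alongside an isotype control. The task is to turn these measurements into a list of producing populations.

Each intensity combines two pools of protein, one within the cell and one attached to its exterior. The second may have come from other cells, particularly when the factor binds receptors or heparan sulfate. It can survive collagenase and contribute more than half of a population's fluorescence. Brefeldin A does not strip it away, and an isotype control cannot flag it because the antibody is recognizing its true target. Assigning production therefore requires a surface-only stain and transcript data for every population.

First, expose the cells to brefeldin A during digestion and the following incubation, for a combined time of about four hours.

Second, make two aliquots of each sample. For the surface measurement, apply the antibody to cold, intact cells, and only then fix and permeabilize them. For the total measurement, apply it after permeabilization. Use the same antibody, concentration and instrument settings, with separate background controls.

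Third, remove background from each population's median intensity and calculate two quantities per sample:

Internal signal = total − surface

Surface fraction = surface ÷ total

Both are approximate, since fixation changes staining. Test them by saturating surface epitopes with unlabeled antibody of the same clone and then staining internally.

Fourth, compare populations by internal signal and consult their transcripts, using sorted-cell qPCR, single-cell RNA sequencing or in situ hybridization. Endocytosis can put borrowed protein inside a cell, so the word "producer" is reserved for populations in which both measurements agree. A high surface fraction with scant transcript points to capture, although some synthesis remains possible and the supplier remains unknown.

Finally, survey the tissue's other compartments before designating a dominant source.

Evidence that subsets differ in capture is limited to one chemokine in one tumor model, with the binding mechanism unresolved, and the formulas are only practical guides. Measure the surface fraction in the tissue at hand. Where it is negligible, this concern is minor.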